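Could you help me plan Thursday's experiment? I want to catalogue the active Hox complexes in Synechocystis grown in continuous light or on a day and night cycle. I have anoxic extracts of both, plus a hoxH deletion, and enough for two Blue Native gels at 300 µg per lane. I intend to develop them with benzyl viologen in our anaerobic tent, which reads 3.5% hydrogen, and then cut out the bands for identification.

Give your main gel 100% H2 for the whole stain. The tent offers about a thirtieth as much, and one of your principal Hox complexes could go undetected.

Load the gel into an airtight jar inside the tent, covered with anoxic buffer containing 1 mM benzyl viologen. Gas it at a safely vented station, and take pictures through the glass until nothing new emerges. Cut every band that the deletion lacks.

Evidence is limited, so develop gel two identically in tent gas to see which of your forms need high hydrogen.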